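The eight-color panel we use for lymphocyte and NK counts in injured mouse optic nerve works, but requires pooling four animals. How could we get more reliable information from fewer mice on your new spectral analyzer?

I'd aim for one nerve per sample, stained in one tube with about 12 to 15 colors. Spectral analysis improves identification, but using fewer mice depends mostly on losing fewer cells.

1. Mince finely and digest in about 1 mg/ml collagenase D with DNase I for 20 to 30 minutes at 37°C. Skip Percoll if debris allows, minimize washes, add counting beads and acquire nearly everything.

2. Include viability, CD45, CD3, CD4, CD8, CD19, NK1.1, NKp46, CD49a, CD49b, CD11b, CD64, CX3CR1, F4/80 and Ly6G. Require NK cells to be NKp46-positive and negative for CD64 and F4/80, since activated microglia and macrophages may express NK1.1 themselves. That is unsettled and may not hold in optic nerve, so check NK1.1 in your myeloid gates against their own background. Block with anti-CD16/32 plus mouse serum.

3. Use unstained injured nerve for autofluorescence extraction, because healthy nerve lacks the myelin-laden phagocytes. Make single-stain references with spleen or beads.

4. Pilot three or four individual nerves against your usual pool, comparing cells recovered per nerve.

Before starting, divide your current NK event count by four. Around 100 events gives 10% counting error, while 25 gives 20%. If you fall much below that, pool pairs or count in sections, remembering that each pool is one replicate.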